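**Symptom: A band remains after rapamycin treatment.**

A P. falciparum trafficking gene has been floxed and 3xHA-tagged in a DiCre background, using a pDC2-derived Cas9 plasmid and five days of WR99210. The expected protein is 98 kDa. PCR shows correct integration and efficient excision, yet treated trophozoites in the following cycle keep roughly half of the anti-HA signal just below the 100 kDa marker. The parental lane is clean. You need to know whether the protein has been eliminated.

**Possible cause**

Many pDC2 derivatives encode Cas9 with its own 3xHA tag, and recovered parasites may go on making it. Anti-HA then detects full-length Cas9 at about 168 kDa and sometimes a second species at about 95 kDa. On a short gel, that species merges with a 98 kDa target, making complete loss look partial. The parent contains no Cas9, so it is clean in either case.

**Remedy**

1. Inspect the plasmid map. If Cas9 has no HA tag, look for another cause, such as slow protein turnover.
2. Obtain a line that expresses the same tagged Cas9 and no other HA protein, for example one with an untagged edit elsewhere. This is the most important addition.
3. Load it beside the parent and your DMSO-treated and rapamycin-treated samples, all at the same stage. Verify excision by PCR on that harvest.
4. Run the gel until proteins a few kilodaltons apart separate near 100 kDa, then image the entire membrane.
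5. Check for the 168 kDa band in the Cas9 control. Without it, that lane cannot tell you about fragments. The same band in your own line is a warning, although the target may be there too.
6. Identify the target as the band that neither control contains and that disappears on excision. It may lie just above the fragment.
7. Measure depletion from that band alone. Leave out bands that match the Cas9 control and do not respond to rapamycin.

**If doubt remains**

Probe with anti-Cas9 and test for retained plasmid by PCR. A fragment may lack the antibody's epitope, so a negative result at 95 kDa does not clear it. For overlapping bands, use a target-specific antibody, a different tag or a verified Cas9-free clone.

**Caution**

The 95 kDa species has been attributed to Cas9 breakdown only by inference. How often Cas9 survives cloning is unknown, so check each clone you use.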